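A formulation scientist might assume that aqueous drug is lowest when simulated digestion ends. With some lipid formulations, however, it plunges within minutes of adding enzyme and then partly recovers, possibly because early digestion products briefly overwhelm the medium.

Stem cell screens have a similar blind spot. Potent differentiation factors act within a day, but their cells then divide slowly and die while their neighbours multiply, so a late harvest loses strong hits. The mechanisms differ, but both endpoints conceal an early extreme.

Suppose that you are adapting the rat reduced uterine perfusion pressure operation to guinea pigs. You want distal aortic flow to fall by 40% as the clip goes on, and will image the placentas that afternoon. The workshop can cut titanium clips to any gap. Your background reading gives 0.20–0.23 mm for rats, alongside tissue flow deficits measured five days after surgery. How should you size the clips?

An immediate target is being set from delayed evidence, which understates any effect that wanes in between.

| Part | Digestion | Screen | Rat surgery |
|---|---|---|---|
| Trigger | Enzyme | Factor induction | Clip |
| Early effect | Drug plunges | Expression shifts | Flow drops |
| What obscures it | Drug returns | Responders dwindle | Compensation, probably |

Scaling up the rat clip may therefore give you a much harsher restriction than you intend. Unlike the screen, this cannot be fixed just by sampling sooner, because the intervention itself needs resizing.

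In rats, 0.23 mm removes about 85% of distal aortic flow on placement, and about 0.43 mm is the starting point for a 35–40% cut. Neither figure is established for guinea pigs. Put a transit-time probe below the clip site in pilot animals, and record for ten minutes before and five minutes after clipping under steady anesthesia. Calculate 100 × (1 − flow after / flow before). Begin wide, and narrow the gap gradually until the reduction is about 40%.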